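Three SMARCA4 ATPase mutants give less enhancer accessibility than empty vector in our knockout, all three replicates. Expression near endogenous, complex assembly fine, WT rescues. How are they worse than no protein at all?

Most likely they're displacing SMARCA2. In your knockout, SMARCA2 can fill the ATPase position in BAF and keep some enhancers partly open. A dead SMARCA4 that assembles normally competes for the same subunits, replacing working complexes with inactive ones. Empty vector leaves that compensation intact, so a mutant could fall below it simply by being inactive, with no special dominant-negative property.

The next possibility, which can coexist with the first, is that mutant complexes stall on chromatin. ATP hydrolysis helps drive BAF turnover, so they could obstruct remaining remodelers or transcription factors. Less likely is an indirect change in cell state after prolonged expression, which a 24 to 48 hour induction would largely avoid.

The quickest discriminating experiment is to deplete SMARCA2 in the vector, WT and mutant lines, then repeat ATAC. Confirm it's expressed, and use siRNA for about 72 hours, because common inhibitors and degraders such as BRM014 and ACBI1 also hit SMARCA4. If the mutants work through SMARCA2, vector should fall to about the mutant level, the mutants should change little, and WT should hold up. If the mutants remain lower despite good depletion, that points to an additional effect. Check viability at harvest, since SMARCA4-null cells often depend on SMARCA2.

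Alongside that, immunoprecipitate SMARCC1 or ARID1A and blot for SMARCA2. Less SMARCA2 in both WT and mutant complexes than in vector supports displacement, and raising SMARCA2 expression should counter it. Include inputs, as displaced protein may be degraded. If incorporation is unchanged, use CUT&RUN for both ATPases to see whether the mutant occupies the affected enhancers while SMARCA2 is lost. Leftover samples from your assembly experiment may answer the displacement question this week.

In your existing data, check that the losses fall at enhancers still open in vector and survive normalization to stable promoter or CTCF sites. For the next run, add vector cells treated with 1 µM BRM014 for about six hours. That gives you a floor for BAF-dependent accessibility, so you can tell how close each mutant comes to complete inhibition.

To score the mutants' own activity, set 0% with a known ATPase-dead rescue such as K785R and 100% with WT, and report vector separately. The dead rescue should share your mutants' background, whereas a vector zero could hide partial activity. Check that its expression, assembly and SMARCA2 level match theirs.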